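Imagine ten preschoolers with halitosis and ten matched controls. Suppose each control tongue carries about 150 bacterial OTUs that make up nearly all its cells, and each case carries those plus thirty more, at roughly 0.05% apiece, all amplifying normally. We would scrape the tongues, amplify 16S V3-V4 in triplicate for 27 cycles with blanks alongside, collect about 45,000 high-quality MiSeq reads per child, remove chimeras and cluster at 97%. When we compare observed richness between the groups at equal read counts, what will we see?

The first question is whether 45,000 reads can reveal the extra organisms. An OTU at 0.05% should yield about 22 reads, so the chance of missing it through random sampling is negligible. Even with a fivefold shortfall from low 16S copy number, it would average four or five reads and usually be detected. Depth would have to fall to a few thousand reads before a substantial share of the thirty disappeared.

Equal read counts do not give exactly equal sampling of the shared community, because the extra OTUs take up some of the cases' reads. Together, however, they account for only 1.5%, leaving about 44,300 reads for the shared OTUs instead of 45,000. Any very rare shared members will be missed at almost the same rate in both groups, so this error does effectively cancel.

Spurious OTUs from sequencing errors, residual chimeras and reagent contaminants could raise both counts. To erase the difference, they would have to add about thirty more OTUs per child to controls than to cases. Cases might have thicker tongue coatings and yield more DNA, but tongue scrapings are generally rich in bacteria in either group, 27 cycles is moderate, and the blanks would reveal appreciable contamination. With nearly identical communities processed alike, these artefacts should add some scatter and a similar offset to each group.

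The cases should therefore show higher observed richness by about thirty OTUs, roughly 180 against 150. The absolute counts may shift with filtering and residual artefacts, but the gap should remain and will reflect the real additional taxa.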